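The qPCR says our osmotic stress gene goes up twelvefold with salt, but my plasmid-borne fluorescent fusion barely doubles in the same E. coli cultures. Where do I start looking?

My first suspect is background in the fluorescence reading. Autofluorescence and plasmid read-through add to both conditions and squash the ratio: a true rise from 10 to 120 units looks like a doubling on a background of 100. Run a promoterless vector with and without salt, subtract its fluorescence/OD from the matching samples, and recalculate.

If your uninduced signal is already well above that control, I'd look at these in order:

- The timing may differ. Many osmotic transcripts peak within 10 to 30 minutes and fall as cells adapt, so a brief burst adds little to an existing pool of stable protein. Compare production rates, using the increase in fluorescence per unit time divided by OD, and use a fast-maturing reporter such as sfGFP.
- The plasmid may distort regulation. Extra copies can titrate regulators, and supercoiling differs from the chromosome, often raising basal expression. Move to a pSC101 backbone or a single copy.
- The fragment may lack control elements. For example, proU needs a silencer inside its first gene to stay off at low salt. Include more flanking sequence.
- The salt may be slowing translation. If growth stalls and a constitutive reporter's production drops too, try 0.3 M NaCl or less and read later.
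- The qPCR may overstate the change. Check that your reference gene's Cq holds steady at equal RNA input, and add a second reference.

The quickest way to separate these is to run qPCR for the reporter transcript on your existing RNA, with DNase treatment and no-RT controls because plasmid DNA carries over readily. If it also rises about twelvefold, the construct responds properly and the gap lies in background, timing or translation. In that case, read every 5 to 10 minutes for three hours after adding salt. If it only doubles, the construct is the likely problem, and a chromosomal fusion at the native locus is your best fallback.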